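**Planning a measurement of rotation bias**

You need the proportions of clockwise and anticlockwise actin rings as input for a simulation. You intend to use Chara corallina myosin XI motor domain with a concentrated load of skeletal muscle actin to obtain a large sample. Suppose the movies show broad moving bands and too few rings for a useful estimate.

Reduce the actin. Adding more to enlarge the sample will shrink it, because overloaded surfaces favour streams and produce fewer rings, after double or triple the usual wait.

Set up a new chamber at 2.4 µM actin, targeting about 15 filaments/µm². To check, divide labelled filaments per square micrometre by the labelled fraction. Bind, wash, add ATP and allow 10 minutes. Lower the density further if the bands persist. Calculate the proportions from settled, stationary rings, and enlarge your sample by imaging more fields.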